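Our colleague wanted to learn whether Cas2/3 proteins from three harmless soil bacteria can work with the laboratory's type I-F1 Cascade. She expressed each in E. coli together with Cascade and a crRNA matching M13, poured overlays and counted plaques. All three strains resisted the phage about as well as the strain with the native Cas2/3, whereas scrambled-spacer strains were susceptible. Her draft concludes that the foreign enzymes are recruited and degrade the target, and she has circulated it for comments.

The conclusion does not yet follow. Type I-F1 Cascade can suppress M13 with no nuclease present, so an enzyme that is never recruited could give these same plates. Scrambling the spacer abolishes binding and cutting together and cannot separate them. For now, the draft should say that plaques fell and degradation is untested. I recommend the following work.

1. Find out what protection requires. Plate M13 on cells expressing the targeting crRNA alone, with Cas2/3, with Cascade, and with both. If Cascade matches the complete system, set the plaques aside. The precedent comes from a single system, so this check matters. Should protection vanish without Cas2/3, plaques are usable after all.

2. Move to a readout that needs the enzyme. Clone the PAM and a full-length, perfectly matched protospacer into a multicopy plasmid. Transform every strain with it and, separately, with a non-target version. Spread serial dilutions on agar containing inducer and antibiotics for all plasmids. In at least three independent experiments, calculate interference as non-target colonies per microgram divided by target colonies per microgram.

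3. Use Cascade alone as the baseline. This comparison decides the paper, because Cascade causes marked partial interference, and a ratio above one does not establish compatibility. Verify that the native enzyme exceeds the baseline by well over the replicate scatter. Then place each foreign enzyme against both controls, crediting it only with the excess.

4. Confirm degradation directly. Incubate 5 nM target plasmid, 30 nM Cascade and up to 1 µM purified Cas2/3 for an hour at 37 °C. A working pair should nick without ATP, degrade with 2 mM ATP plus a regenerating system, and spare non-target DNA. Try cobalt, manganese and nickel, since magnesium supported only the ATPase of the characterised enzyme. A 32-base target mismatched at its last six PAM-distal positions can serve as a binding-only control.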